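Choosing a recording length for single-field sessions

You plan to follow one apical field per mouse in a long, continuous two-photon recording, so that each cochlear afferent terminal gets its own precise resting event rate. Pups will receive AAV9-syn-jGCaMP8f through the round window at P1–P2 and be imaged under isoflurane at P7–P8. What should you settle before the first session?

Likely problem: Expect this labelling to give around a tenth of the transients detectable in GCaMP6 transgenics, judging coarsely across unlike lines. Dim expression masking small signals is the best guess at the cause. Recording for longer only makes the low rate more precise.

What the virus can do: It distinguishes almost silent mutants from active controls given the same injection.

Action: For resting rates, change the animals before adjusting session length. Breed Snap25-GCaMP6s mice, or floxed GCaMP6f mice with NeuroD1-Cre, and make the long recordings in their reporter-positive pups.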